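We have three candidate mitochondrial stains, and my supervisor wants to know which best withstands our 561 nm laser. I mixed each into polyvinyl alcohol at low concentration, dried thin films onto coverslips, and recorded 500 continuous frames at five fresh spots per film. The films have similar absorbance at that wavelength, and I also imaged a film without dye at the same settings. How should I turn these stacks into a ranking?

Most people would start by plotting the average brightness of a fixed region against time, and here that is correct. Such averages mislead in live cells when dye leaves light-damaged mitochondria and continues to shine from the endoplasmic reticulum. Your molecules are held in dry polymer, with no organelles to move between, so a falling average reflects bleaching.

Place a region of the same size in the evenly lit center of each unscaled stack. Measure its mean, F, in each frame, along with the corresponding mean from the undyed film, B. Plot [F(n) − B(n)]/[F(1) − B(1)] against frame number n. For each spot, record when the curve reaches 80% and how much remains at frame 500. Rank the candidates on the averages, showing the variation between spots so that readers can judge small differences.

Describe the result as resistance to photobleaching in this film at this laser power. How long each stain gives usable images in living cells is a separate question.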